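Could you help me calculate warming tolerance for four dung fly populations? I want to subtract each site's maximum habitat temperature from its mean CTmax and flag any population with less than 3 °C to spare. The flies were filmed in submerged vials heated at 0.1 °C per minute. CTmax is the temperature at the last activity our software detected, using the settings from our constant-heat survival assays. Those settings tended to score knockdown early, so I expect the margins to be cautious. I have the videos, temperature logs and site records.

Subtracting straight away could make a vulnerable population look safe. Settings that miss twitches under constant heat can still accept bubbles or flicker after coma on a ramp, making overestimation the likelier error. Temperature error equals ramp rate times timing error, so a detection twenty minutes late would add 2 °C, most of your cutoff.

First, record dead flies through a complete ramp. Sum all activity in 15-second bins, subtract the dead flies' maximum, set negatives to zero, and extract the endpoints again. Review the footage wherever an endpoint comes well after activity has collapsed.

Next, hand-score a subset from each population. Calculate automated minus manual CTmax and test both the method effect and its interaction with population. This matters because support for the upward bias is narrow, its cause is unconfirmed, and no standard correction exists.

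If the methods agree, subtract habitat temperature from the automated means. Otherwise, use manual endpoints for the margins. Population rankings may survive a shared bias, but your 3 °C rule needs accurate absolute values.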